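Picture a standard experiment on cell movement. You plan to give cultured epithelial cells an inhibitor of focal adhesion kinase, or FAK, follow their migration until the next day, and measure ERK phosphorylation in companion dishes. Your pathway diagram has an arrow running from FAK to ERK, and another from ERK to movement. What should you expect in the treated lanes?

Those lanes come from lysing cells at a chosen moment, so each band reflects everything that was adding phosphate to ERK or removing it. The arrow from FAK is only one contribution, and the band may get weaker, stay the same or get stronger.

That last outcome is the one people forget. In subconfluent Caco-2 cells in serum, 10 µM PF-573228 raises phospho-ERK within an hour and roughly doubles it after a day, when FAK phosphorylation at Y397 is down. Results differ between labs, with decreases or no change in some other systems, so you have to find out what your cells do.

Collect samples at about one hour and at your endpoint, each with its own vehicle control. Match the dose, density and serum to the migration assay, and blot the phosphorylated and total forms of both kinases. Slower movement cannot stand in for this measurement. Use pY397 to decide whether FAK was inhibited, and read ERK's direction from its own bands before explaining the migration.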